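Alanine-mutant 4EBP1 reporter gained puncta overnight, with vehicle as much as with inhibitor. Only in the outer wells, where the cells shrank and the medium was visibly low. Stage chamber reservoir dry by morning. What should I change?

Fix the humidity first. The dry reservoir, low medium and shrunken cells point to evaporation, which raises osmolarity and crowds the reporter into puncta. Vehicle did the same as inhibitor, so this isn't evidence of a drug effect.

Fill the reservoir with warm sterile water just before the run and let the chamber equilibrate for 30 to 60 minutes. Check that the gas passes through the humidifier, the chamber seals properly and the flow isn't above the recommended rate, since leaks and fast flow empty reservoirs early.

Assuming a 96-well plate, use only the inner 60 wells, with about 200 µl of medium each, and fill the outer ring with water or PBS. Scatter vehicle and inhibitor wells so that position can't mimic treatment. If the reservoir still won't last, add a larger humidifier bottle or an imaging-compatible seal that passes gas but retains water. You could also keep the plate in the incubator between time points.

Before repeating, run a medium-only plate overnight and compare edge and centre volumes or osmolality, aiming for less than about 5% change.

Exclude the affected wells from this run. The inner ones may be usable if cell size stayed flat, along with mutant puncta in vehicle wells, and plotting both against time will show where to cut off the data. Use vehicle wells because, in multivalent 4EBP1–eIF4E reporters, T37A/T46A/S65A/T70A can still gain puncta when mTORC1 is inhibited. That may not hold in every setup, so check yours with inhibitor against vehicle on the repeat.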